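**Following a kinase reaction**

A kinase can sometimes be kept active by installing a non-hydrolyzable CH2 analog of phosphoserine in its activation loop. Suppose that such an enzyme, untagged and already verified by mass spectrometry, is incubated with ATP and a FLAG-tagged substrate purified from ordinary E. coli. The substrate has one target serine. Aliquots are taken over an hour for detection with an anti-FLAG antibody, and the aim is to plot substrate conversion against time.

Choose Phos-tag conditions for the protein being detected. When that protein itself contains the phosphonate, its band may lie unexpectedly high and spread during prolonged electrophoresis, which calls for an early stop. Here the analog resides in the enzyme, which the antibody does not detect. The visible substrate contains only serine or true phosphoserine, so conventional practice is correct. Continue electrophoresis until unreacted and phosphorylated substrate controls are clearly apart, then blot. For each aliquot, divide the shifted signal by the total substrate signal and plot the result against time.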